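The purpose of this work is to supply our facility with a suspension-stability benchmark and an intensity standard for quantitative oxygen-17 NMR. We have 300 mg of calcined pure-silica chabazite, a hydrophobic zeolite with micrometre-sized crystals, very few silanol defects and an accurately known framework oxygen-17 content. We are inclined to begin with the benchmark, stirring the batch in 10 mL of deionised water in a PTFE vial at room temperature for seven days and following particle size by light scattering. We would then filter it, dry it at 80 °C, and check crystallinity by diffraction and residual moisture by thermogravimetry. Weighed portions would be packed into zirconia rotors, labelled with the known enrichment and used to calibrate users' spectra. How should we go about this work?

The enrichment on the rotor label would describe the powder before its week in water, so the calibration holds only if that treatment leaves the oxygen-17 per milligram unchanged. Dissolution is a small concern. At roughly 100 mg of silica per litre, 10 mL would take up about 1 mg, and weighing the recovered powder allows for that loss. Retained water would inflate the mass, but thermogravimetry measures it. Serious structural damage from stirring is unlikely and would show in diffraction.

Isotope exchange is harder to dismiss. The batch contains about 5 mmol of silica, or 10 mmol of oxygen, whereas the water contains about 555 mmol of oxygen at a natural oxygen-17 abundance near 0.04 percent. Siloxane bonds can open by hydrolysis and close again with a different oxygen atom in place, leaving the lattice intact. With a 55-fold excess of water oxygen, complete exchange would remove about 98 percent of the excess label. Even a 5 percent loss would make users' results about 5 percent too high. Diffraction, thermogravimetry and light scattering would all look normal.

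The remaining question is speed. Aluminosilicate zeolites exchange framework oxygen with liquid water at room temperature. Hydrophobicity and scarce silanols should slow this considerably in pure-silica chabazite, but they do not exclude individual water molecules from the pores, and diffusion distances in these crystals are short. Seven days, followed by warming while wet, could be enough to matter. The extent is uncertain, but the risk is credible, and the original enrichment could no longer be called accurately known.

The batch should therefore be divided before any of it is wetted. Pack the standards from untreated powder, with its mass corrected for moisture, and keep them dry in tightly capped rotors. Run the suspension benchmark on the remainder, scaling down the water to retain 30 mg per mL. Powder recovered from that suspension should not be used for calibration under the original enrichment value.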